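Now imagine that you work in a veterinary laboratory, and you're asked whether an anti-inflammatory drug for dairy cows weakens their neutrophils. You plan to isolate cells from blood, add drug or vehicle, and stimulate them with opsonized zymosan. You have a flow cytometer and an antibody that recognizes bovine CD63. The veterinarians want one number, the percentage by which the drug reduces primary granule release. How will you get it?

You need four conditions: vehicle and drug, each with and without zymosan. From every well, stain the cells for CD63 and test the supernatant for myeloperoxidase, or MPO. For each readout, subtract the matching resting value, divide the drug's increase by the vehicle's, subtract that from one, and multiply by a hundred. Do this in three independent experiments.

The reasons come from mouse HoxB8-derived neutrophils. There, several signaling knockouts lower resting CD63 while sparing its fold rise, so dim cells may simply have started dim. And the bacterial protein YopH shuts off MPO release while CD63-positive cells fall only by about half, bearing in mind that those are separate assays with different bacterial loads. Whether either effect carries over to cows or drugs is an open question.

Will adding MPO guarantee the right number? No. Its signal only about doubles in those mouse cells, so it could overlook residual release, and it hasn't been shown to rank treatments better. What it gives you is a way to see disagreement. If the percentages match within noise, report the CD63 figure. If they don't, measure elastase too and report what the enzymes show.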